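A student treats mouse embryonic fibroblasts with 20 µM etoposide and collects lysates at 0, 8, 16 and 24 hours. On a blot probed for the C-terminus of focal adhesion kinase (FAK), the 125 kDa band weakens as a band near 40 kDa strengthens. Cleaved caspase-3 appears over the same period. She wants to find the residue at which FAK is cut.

**1. Do these blots establish that FAK is cut?**

No. DNA damage can induce FAK-related non-kinase (FRNK), a roughly 40 kDa protein expressed from an internal promoter and identical to FAK's C-terminal end. If FAK is meanwhile lost by another route, the blot mimics cleavage. Active caspases fit either explanation.

**2. Which experiment should precede any site mapping?**

She should ask whether the small band needs the parent. She can treat cells in which an upstream FAK exon is disrupted, after checking that the allele spares the FRNK transcription unit. A band that appears without FAK cannot be its fragment. Starting with site mutants would mislead her, because endogenous FRNK would appear with every construct.

**3. What would identify the band as FRNK?**

It should survive a verified caspase block with QVD-OPh, and RT-PCR should show induction of FRNK's unique noncoding first exon. Deleting the FRNK-specific noncoding region should remove the band while preserving FAK expression. Real cleavage occurs in other settings, so she needs these results from her own cells.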